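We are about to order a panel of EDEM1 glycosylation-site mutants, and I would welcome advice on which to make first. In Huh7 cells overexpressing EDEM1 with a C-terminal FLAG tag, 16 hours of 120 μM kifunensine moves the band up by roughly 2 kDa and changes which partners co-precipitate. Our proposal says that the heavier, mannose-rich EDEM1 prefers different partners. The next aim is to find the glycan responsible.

Your bait is EDEM1, which loses its signal sequence slowly and so exists as both a soluble protein and a slower-running, membrane-anchored one. After prolonged kifunensine, it can run high even when stripped of N-glycans. If treatment favors the anchored form, that could alter its partners, and your mutants would be aimed at the wrong feature.

The size of your shift is no reassurance. At 162 Da per mannose, five glycans retaining one to four each gain 0.8–3.2 kDa, while an uncleaved signal sequence adds about 2–4 kDa. Do the following before ordering, giving priority to the first two steps.

1. Split denatured control and treated lysates into mock and PNGase F reactions. Load them on one gel with the digests side by side, and verify complete digestion. Your C-terminal FLAG will detect both forms.
2. Measure the gap before and after digestion. The decrease approximates the glycan contribution. A gap that closes points to N-glycans, whereas one that remains means something else contributes.
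3. If it remains, incubate microsomes from both conditions in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. A retained anchor predicts a larger pelleted share of EDEM1 after treatment.
4. Test solubility in 1% Triton X-100 separately, since aggregates would also pellet.
5. Seek direct evidence of the signal sequence by N-terminal mass spectrometry.

If the gap closes, the mutants become a reasonable next test, although the shift alone does not show that EDEM1's glycans control binding. If it persists, revise the proposal to say that mannose cannot fully explain the heavier band. Offer delayed cleavage as a hypothesis, because another modification is possible. The effect is known only qualitatively, for overexpressed protein under long, high-dose treatment, so repeat the digest before extending it to endogenous EDEM1.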